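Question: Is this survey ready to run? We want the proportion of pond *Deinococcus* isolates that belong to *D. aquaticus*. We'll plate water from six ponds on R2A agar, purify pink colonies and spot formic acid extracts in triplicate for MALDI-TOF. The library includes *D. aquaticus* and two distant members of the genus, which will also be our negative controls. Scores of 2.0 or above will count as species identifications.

Best answer: Your controls challenge the rule only with easy alternatives. A rule that separates everything on a short list can still lump an unlisted neighbour with the target, because neighbours share the most features. Fly embryologists face this with Eagle, a marker traditionally assigned to four stem cells per half-segment. The thorax has a fifth, which can be mistaken for a listed cell until another stain is added.

Your fifth cell would be a close pond relative with no entry of its own. It would push the *D. aquaticus* proportion upward while both controls behaved perfectly.

That is a suspicion for your genus. In *Streptobacillus*, though, distant relatives can fail clearly while a sister species of about 89% genome identity clears 2.0 and both diagnostic PCRs, so those passes show only the genus. Even there, results vary among labs.

Add a check before running the full survey. Take high scorers from every pond and spectral cluster, and place their near-complete 16S and housekeeping gene sequences in trees with type strains. For borderline isolates, require 95–96% average nucleotide identity. Add confirmed spectra and make the closest relative a control. Until it separates, record "*Deinococcus* sp."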